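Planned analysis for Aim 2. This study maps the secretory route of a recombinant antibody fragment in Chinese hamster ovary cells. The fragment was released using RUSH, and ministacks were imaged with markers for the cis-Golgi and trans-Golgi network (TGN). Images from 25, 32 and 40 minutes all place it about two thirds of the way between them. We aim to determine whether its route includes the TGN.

The usual first move would be to pool more stacks and test the gap from the TGN marker. However, one third cis cargo and two thirds TGN cargo would leave that same gap. We will instead image to at least 60 minutes, letting the ER drain, and resolve plateau pools by immunogold electron microscopy. We will also test whether a furin-site variant stays mostly intact intracellularly but emerges fully cleaved. Passage will be concluded only if all three support it. Existing evidence is mixed and chiefly from HeLa, so it needs checking in this line.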